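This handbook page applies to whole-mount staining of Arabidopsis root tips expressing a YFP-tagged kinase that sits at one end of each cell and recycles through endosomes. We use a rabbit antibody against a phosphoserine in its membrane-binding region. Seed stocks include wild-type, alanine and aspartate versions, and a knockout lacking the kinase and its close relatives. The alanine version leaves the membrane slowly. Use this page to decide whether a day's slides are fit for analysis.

1. Do not reject slides because untreated wild-type membranes are blank. YFP reports total kinase, and slow departure of the alanine version suggests that the phosphorylated form is a transient internal pool.
2. Blot wild-type, phosphatase-treated, alanine and aspartate proteins. If aspartate is recognized and the dephosphorylated and alanine forms are weak, try it as a positive. Phosphatases cannot remove its epitope, so it can stain membranes where wild type cannot. This shows detection and antibody access, but not phosphorylation.
3. Give seedlings brefeldin A (start with 10 µM for 30 minutes) or solvent. Confirm that YFP collects internally, because the drug only helps with sensitive trafficking.
4. Treat alanine and knockout roots identically, since relatives or drug-induced bodies could supply misleading signal.
5. Measure intensity and YFP colocalization separately at the membrane and inside. Set cutoffs from independent runs, because this pattern has been documented for only one antibody.
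6. Once validated, pass slides when the mimic follows YFP, treated wild type gains YFP-associated internal staining, and negatives do not. Fail them if established positives disappear or negatives match them.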